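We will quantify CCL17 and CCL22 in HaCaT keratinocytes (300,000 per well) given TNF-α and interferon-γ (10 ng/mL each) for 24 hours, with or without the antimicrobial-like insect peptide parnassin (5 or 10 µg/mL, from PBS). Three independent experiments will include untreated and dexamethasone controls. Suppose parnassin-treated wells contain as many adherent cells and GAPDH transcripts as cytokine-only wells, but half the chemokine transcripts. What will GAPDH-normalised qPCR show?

Quantitative PCR records the cycle at which a product crosses a fluorescence threshold, called the Ct. With efficient amplification, the product doubles each cycle, so halving the starting template delays the Ct by about one cycle. Subtracting the GAPDH Ct from the chemokine Ct gives ΔCt, which corrects for differences in RNA input and reverse transcription. Subtracting the cytokine-only ΔCt from that of each treated sample gives ΔΔCt, and relative expression is 2 raised to the power of minus ΔΔCt.

An antimicrobial-like peptide could in principle damage membranes, and a loss of cells or a shift in GAPDH would complicate the reading. Here, however, parnassin-treated wells contain as many adherent cells and as many GAPDH transcripts as cytokine-only wells. The reference is therefore stable per cell, and cell loss cannot account for the lower chemokine signal.

GAPDH-normalised qPCR will show CCL17 and CCL22 at about 0.5 times their cytokine-only levels, a reduction of roughly 50%. GAPDH Ct values will be essentially unchanged, while each chemokine Ct will come about one cycle later, giving a ΔΔCt of about +1. If both 5 and 10 µg/mL halve the transcripts, both will give this value.

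Untreated wells should show low chemokine expression, confirming induction by TNF-α and interferon-γ, and dexamethasone provides the comparison for suppression. If results are plotted relative to untreated cells, parnassin will halve the fold induction, so an illustrative 20-fold rise would become 10-fold. We will average technical replicates and compare ΔCt values across the three independent experiments, matching conditions within each experiment.

We will read this result as parnassin reducing CCL17 and CCL22 mRNA per cell by about half in cytokine-stimulated HaCaT keratinocytes.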